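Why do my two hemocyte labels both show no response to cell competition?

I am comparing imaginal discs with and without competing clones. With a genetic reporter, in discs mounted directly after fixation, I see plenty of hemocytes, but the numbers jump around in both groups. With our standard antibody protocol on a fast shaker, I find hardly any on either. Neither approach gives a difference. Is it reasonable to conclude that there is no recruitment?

Discs come out of hemolymph coated with a haphazard number of lightly stuck hemocytes, alongside any recruited ones, which seem to flatten and anchor themselves. Your direct mounts keep both kinds, and your shaker may remove both. Either could conceal a real response.

Look between those extremes using the reporter. Fix control and established recruiting discs in 4% paraformaldehyde for 30 minutes at room temperature. Rotate them gently in PBS with 0.1% Tween-20, changing it every 10 minutes. Mount a subset before washing and after each of five washes, and another after your complete antibody procedure. Graph the counts.

Around the third or fourth wash, expect controls to carry just a few cells each while recruiting discs hold more. It is tempting to call the heavier loss from controls an artifact, but resistance to removal is the property you are measuring.

This has not worked in everyone's hands, so let your graph decide. If a window appears, repeat on independent samples and report wash-resistant counts, stating how often, how long and how hard you washed.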